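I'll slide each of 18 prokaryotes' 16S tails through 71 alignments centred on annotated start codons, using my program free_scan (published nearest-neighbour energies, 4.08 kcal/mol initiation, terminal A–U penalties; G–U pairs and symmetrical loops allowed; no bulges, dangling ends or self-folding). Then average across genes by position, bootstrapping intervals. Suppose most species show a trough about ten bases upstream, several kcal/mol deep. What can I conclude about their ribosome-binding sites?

Let's first ask whether the program could dig this trough by itself. We apply the same tail and energy rules at all 71 alignments, and those rules know nothing about distance from the start codon. The initiation term is a constant, while terminal penalties and loop scores depend only on the sequence presented. Omitting bulges, dangling ends and folding changes the absolute energies, but to get a localised dip of several kcal/mol we still need something in the sequences at that position. An indexing slip could shift a trough, but would hardly create one in the interior of the scan.

Next we should consider base composition. The tail is rich in pyrimidines, so a generally G-rich region would pair better by chance, especially with G–U pairs allowed. But a broad difference between coding and noncoding DNA should give us a step or shallow slope. Several kcal/mol, averaged over all genes and confined to the expected spacing, calls for consistently placed runs of complementary bases, which is what a Shine–Dalgarno sequence is.

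So we can conclude that most of these species have ribosome-binding sites enriched for complementarity to their own 16S tails about ten bases upstream, as expected for Shine–Dalgarno initiation. We should state which tail nucleotide defines position and treat the depths as model energies. Because the curve is an average, it supports substantial use of this pairing in those genomes without implying that every gene relies on it.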